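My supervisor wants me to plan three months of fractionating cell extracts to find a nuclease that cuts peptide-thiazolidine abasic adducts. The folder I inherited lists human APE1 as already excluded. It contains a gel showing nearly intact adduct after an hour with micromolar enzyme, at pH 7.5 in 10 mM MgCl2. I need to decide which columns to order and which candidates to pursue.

Before ordering anything, I must reopen that exclusion. So much magnesium hides APE1's activity on these adducts, however much protein is added. I will retest at pH 6.8 with 0.1 mM MgCl2, correcting for EDTA, and titrate around 20 nM, where this slow reaction should saturate. I will track adduct loss for 40 minutes or longer against enzyme-free controls, then use a 3′ label to seek the slower, peptide-carrying fragment. If it appears, APE1 returns to my candidate list, although its role in cells would remain unproven.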